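Dear student,

At a glance, you might take a dark region in a stained hybrid fly ovary to mean that its germ cells had died. They may be there all along. The standard antibody binds their marker protein from just one parental species, and early cells can display only the other parent's version.

You might equally blame poor samples when influenza typing primers fail on pig swabs. But another viral gene amplifies from those swabs, and the primers, established mostly on bird strains, probably just match pig strains poorly. Both tools earned their reputation on one lineage and were then trusted with its relatives. Now consider your project.

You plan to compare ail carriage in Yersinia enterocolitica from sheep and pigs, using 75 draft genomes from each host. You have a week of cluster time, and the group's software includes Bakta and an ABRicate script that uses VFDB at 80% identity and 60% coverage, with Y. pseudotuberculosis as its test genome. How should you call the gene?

That script, too, has proved itself only on a relative, and a tool that needs a close match can turn family differences into apparent absences. Read its reference sequence as the antibody or primer, and your isolates' ail as the version that escapes. Carriage would be too low in both hosts, and a real difference between them could disappear.

This particular screen can miss every Y. enterocolitica carrier, even as it lists other virulence genes and finds ail in that test genome. Sequence divergence is the probable culprit. Happily, you needn't order a new antibody or primers, because annotation can recover the gene from the files you have.

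Annotate all 150 genomes with Bakta, and align the candidates to Y. enterocolitica ail, since OmpX can attract a similar label. Include a known biotype 2/3 or 4 carrier in whichever searches you run, with exactly the same settings, and write "absent" only once your search finds its gene.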